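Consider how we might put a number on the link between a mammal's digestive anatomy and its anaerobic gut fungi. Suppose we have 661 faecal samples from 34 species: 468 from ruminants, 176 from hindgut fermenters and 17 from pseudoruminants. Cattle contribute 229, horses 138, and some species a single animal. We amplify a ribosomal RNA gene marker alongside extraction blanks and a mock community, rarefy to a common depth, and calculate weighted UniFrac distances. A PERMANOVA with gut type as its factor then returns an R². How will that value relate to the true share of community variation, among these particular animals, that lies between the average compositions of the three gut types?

Your R² is the between-group sum of squares divided by the total, so it directly describes the partition you want, provided the distances represent the communities faithfully.

The bench steps could distort those distances. Storage can degrade fungal DNA, lysis can favour some taxa, purification can carry over faecal inhibitors, and primers can amplify lineages unevenly. Blanks and a mock community won't capture every effect of the faecal material. However, weighted UniFrac is driven by abundant lineages, so changing R² substantially would take large shifts among the dominant clades. Nothing here suggests that, or that the gut types were handled differently. Rarefaction adds a little within-group noise, but at ordinary depths this should be small beside the differences among animals.

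Unequal scatter also deserves thought, especially with groups of 468, 176 and 17, because it can miscalibrate the permutation p-value. For R², though, scatter goes into the within-group term, where it belongs. Chance separation of three centroids contributes only about 2/660, or 0.003, under random labelling, and even a much more variable small group would leave that contribution minor.

The abundance of cattle and horses means that they heavily influence their groups' averages. That would matter if you were generalizing across mammals or attributing the difference to anatomy itself, but you are asking about these particular animals.

You should therefore expect R² to be close to the true share of variation lying between the three gut-type centroids, as measured by weighted UniFrac, with no substantial built-in inflation or deflation.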